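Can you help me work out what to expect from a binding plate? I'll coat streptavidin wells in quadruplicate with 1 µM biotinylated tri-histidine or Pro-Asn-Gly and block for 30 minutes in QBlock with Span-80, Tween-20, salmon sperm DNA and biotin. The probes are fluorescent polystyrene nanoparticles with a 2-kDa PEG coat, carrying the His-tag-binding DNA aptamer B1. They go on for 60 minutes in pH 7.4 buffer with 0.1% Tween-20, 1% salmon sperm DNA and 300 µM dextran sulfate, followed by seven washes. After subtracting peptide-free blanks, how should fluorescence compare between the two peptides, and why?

Let's draw the surface first. Streptavidin holds either three histidines or Pro-Asn-Gly, and 1 µM peptide should fill most available sites. The free biotin arrives afterward, so it caps empty sites without displacing much peptide in 30 minutes. Above that surface we have a bright particle carrying multiple aptamers, with PEG covering the otherwise sticky polystyrene.

Our first question is whether three histidines are enough for an aptamer that recognizes a His tag, usually six residues long. A shorter run close to streptavidin may bind more weakly, and a single weak contact might not survive seven washes. However, we have a dense peptide layer facing a multivalent particle, so several contacts can form and a released aptamer can rebind. Recognition would have to be almost lost, or the aptamers buried in the PEG, to erase the difference. A smaller signal than with a full tag is more plausible.

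Next we ask whether all that salmon sperm DNA and dextran sulfate could compete with the aptamer. That would matter if the peptide were strongly cationic and binding were mainly electrostatic. Histidine's side chain has a pKa near 6, so at pH 7.4 only a few percent is protonated, roughly speaking. The polyanions have little to grip on either peptide and should mostly suppress nonspecific sticking. The nonionic detergents do the same for hydrophobic surfaces without appreciably unfolding DNA.

We should therefore see clearly higher blank-subtracted fluorescence in the tri-histidine wells, with Pro-Asn-Gly near zero and occasionally slightly negative after subtraction. B1 recognizes the histidine run and multivalent attachment holds the particles through washing, whereas Pro-Asn-Gly offers no matching site. The exact signal depends on aptamer loading and peptide accessibility, and we should report the difference between peptides, since a ratio to a near-zero control will be unstable.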